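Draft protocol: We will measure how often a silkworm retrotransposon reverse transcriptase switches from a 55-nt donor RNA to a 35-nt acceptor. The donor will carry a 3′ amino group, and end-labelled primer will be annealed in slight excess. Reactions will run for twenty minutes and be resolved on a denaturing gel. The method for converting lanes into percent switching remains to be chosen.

Comments: The gel reports one property, and products that coincide in it will all be booked as the intended one. Engineered leaves show the danger, since a native compound can emerge from a chromatography column with taxadiene and inflate that product's apparent yield.

The possible companions here are cDNAs of switched length that lack acceptor. A group II intron enzyme makes them by jumping to the end or interior of another blocked donor, and free primer can start at template ends. For your enzyme this is only a suspicion, but it would make switching read high. Settle it as follows.

1. Include no-acceptor and primer-plus-acceptor lanes, and inspect them near 90 nt and above.
2. Measure the completed, unswitched signal, U, and each longer region's intensity, I.
3. Sequence each region with acceptor-independent amplification. Find the fraction of all reads with a properly primed, complete donor copy, c, and the fraction where such a copy continues into acceptor, a.
4. Estimate percent switching as 100 × Σ(I × a) / [U + Σ(I × c)], noting that this weighting is unvalidated and amplification can bias it.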